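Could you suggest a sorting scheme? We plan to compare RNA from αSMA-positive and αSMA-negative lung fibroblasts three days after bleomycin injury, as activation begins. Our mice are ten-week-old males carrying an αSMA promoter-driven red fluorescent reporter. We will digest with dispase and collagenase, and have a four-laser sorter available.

Your reporter is the tempting choice, but it would define one group by missing signal while cells are changing state. Whatever a label fails to reach gets filed under the opposite identity. In developing mouse cortex, small tracer injections miss the earliest-born neurons, and assigning all untraced cells to the other class can reverse the apparent birth order.

Your dark fraction could likewise hold activated fibroblasts, flattening the expression differences. In infarcted hearts, an αSMA-GFP reporter misses about 80% of αSMA-positive cells on day 4, probably through lag, although its green cells are mostly genuine. For your line and tissue, that is only a suspicion.

Settle it by co-staining reporter and intracellular αSMA in day 3 fibroblasts. Sort live on the reporter if it detects over 90% of protein-positive cells, over 90% of red cells contain the protein, and under 10% of dark cells do. These are working targets. Otherwise, validate a later day, or fix under RNA-preserving conditions and sort on αSMA antibody, keeping red cells out of the negative tube.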